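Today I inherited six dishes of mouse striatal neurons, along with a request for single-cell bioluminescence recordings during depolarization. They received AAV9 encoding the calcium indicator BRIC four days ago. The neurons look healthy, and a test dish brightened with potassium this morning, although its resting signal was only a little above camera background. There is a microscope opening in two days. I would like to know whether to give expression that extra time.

Is there any reason that more expression would hurt? It would with Orange CaMBI 110, which forms puncta when overexpressed. Those cells keep fluorescing but give little bioluminescence and stop responding, so a heavily transduced culture can be usable on day 4 and badly aggregated on day 5. The suspected, unproven cause is cross-linking through its two copies of a dimeric fluorescent protein.

These dishes express BRIC, however, which carries a single monomeric fluorescent protein. The CaMBI deadline does not apply to it. My cells are healthy, responsive and dim, so letting expression build is sensible, and I will book the opening.

On the day, I will make my normal check of cell health, add diphenylterazine, collect unstimulated frames and bring potassium to about 30 mM. After subtracting background, I will fit each cell's declining baseline, divide its trace by that fit and subtract one. My ordinary criteria for healthy, well-focused cells will do, and I see no need to replace the cultures or lower the virus dose.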